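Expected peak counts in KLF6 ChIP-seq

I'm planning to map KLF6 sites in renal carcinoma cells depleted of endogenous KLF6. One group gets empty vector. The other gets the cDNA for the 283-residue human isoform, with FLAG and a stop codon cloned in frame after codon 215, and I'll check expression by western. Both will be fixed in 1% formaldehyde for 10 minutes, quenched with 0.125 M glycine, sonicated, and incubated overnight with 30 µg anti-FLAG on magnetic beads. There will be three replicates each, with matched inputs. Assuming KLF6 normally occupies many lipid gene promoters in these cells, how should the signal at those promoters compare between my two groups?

Let's follow one molecule of this protein from the ribosome to the moment we add formaldehyde. Translation runs through the N-terminal regulatory region, reaches residue 215, adds FLAG and stops. Now we draw full-length KLF6 alongside it. Its DNA-binding domain consists of three C2H2 zinc fingers occupying roughly residues 200 to 283. Our molecule ends partway through the first finger, before the histidines that complete its zinc site, and it has neither of the other two.

What happens to it next? It may be degraded, stay in the cytoplasm or enter the nucleus, although losing the fingers may also impair nuclear accumulation. If it reaches a lipid gene promoter, it has nothing with which to grip the GC-rich motif, so it diffuses away. Ten minutes of formaldehyde captures scattered chance contacts, and overnight the beads collect FLAG protein carrying little specific DNA. Our western could still show a convincing, somewhat smaller band, because that only requires the protein and tag to be present.

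Could partner proteins hold it at the promoters anyway? The N-terminal region can still contact cofactors, so some tethering is possible. To restore the expected map, however, those contacts would have to replace sequence recognition at many sites, which is unlikely. We might also see modest peaks at open, active promoters from nonspecific recovery, but those should appear with empty vector too.

We should therefore expect the lipid promoter signal to be about the same in both groups, near background, with few or no reproducible FLAG-specific peaks. That would tell us nothing about normal KLF6 occupancy. Before running this, we should reclone with FLAG after residue 283, removing the native stop, or at the N-terminus of the full-length protein. We can then confirm its size, nuclear location and enrichment at a few promoters by ChIP-qPCR, keeping the truncation as a DNA-binding-deficient control.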